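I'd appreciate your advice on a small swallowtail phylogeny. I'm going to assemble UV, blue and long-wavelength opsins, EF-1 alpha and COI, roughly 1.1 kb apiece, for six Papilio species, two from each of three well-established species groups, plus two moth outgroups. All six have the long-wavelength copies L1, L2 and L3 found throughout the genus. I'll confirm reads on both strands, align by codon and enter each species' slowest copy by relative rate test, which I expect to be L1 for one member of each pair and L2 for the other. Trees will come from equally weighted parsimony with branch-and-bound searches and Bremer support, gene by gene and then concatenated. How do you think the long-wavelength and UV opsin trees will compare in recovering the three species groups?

I'll start with what each step does to these sequences. Reading both strands confirms the bases, and codon alignment preserves the frame, but neither establishes that I am comparing the same gene. Related opsin copies will align perfectly well.

Choosing the slowest copy looks like protection against long-branch attraction. I doubt that rate differences alone would break up closely related pairs, although the distant moths could misplace the root. However, that choice also decides which gene's history each species contributes. Since L1, L2 and L3 occur throughout the genus, their duplications predate the separation of these species groups. An L1 is therefore more closely related to another group's L1 than to the L2 of its own species' closest relative.

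Could that effect be small enough to ignore? Gene conversion would have to have homogenised the copies within each group, which seems unlikely when they remain recognisable across the genus. The expected selection splits every pair between L1 and L2, and branch-and-bound will faithfully find the shortest tree for that mixture.

Concatenation carries the problem forward. The other four genes may outvote it, but differences between old duplicates could rival the modest number of changes supporting each group, lowering Bremer support or altering the topology.

So I expect the UV tree to recover all three species groups, or nearly so, and the long-wavelength tree to recover none. It should instead separate the three L1 sequences from the three L2 sequences, probably with strong support, and that would say nothing about the gene's quality as a marker. I would first build a tree of all eighteen long-wavelength sequences to confirm copy identity, then use the same copy in all six species, or treat L1, L2 and L3 as separate partitions. Compared that way, the long-wavelength opsins should recover the groups about as well as UV.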